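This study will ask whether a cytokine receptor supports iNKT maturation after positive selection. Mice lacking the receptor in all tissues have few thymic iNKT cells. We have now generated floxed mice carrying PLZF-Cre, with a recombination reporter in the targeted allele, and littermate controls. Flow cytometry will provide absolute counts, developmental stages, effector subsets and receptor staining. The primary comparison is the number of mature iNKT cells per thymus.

A quick comparison of counts could wrongly label the receptor dispensable when the cells had never fully lost it. PLZF-Cre can excise late and partially, and with Il2rb it leaves residual receptor and normal development despite the germline requirement.

We will therefore establish the timing of protein loss first. For stages 0 through 3, we will report the percentage of reporter-positive cells and their residual receptor, defined from fluorescence intensities as (reporter-positive − background) / (control at that stage − background). Within each animal, declining reporter frequency with maturation will suggest selection for undeleted cells, and increasing frequency will suggest tolerated, ongoing excision.

We will predict a germline-like deficit only if most cells lack the protein before the dependent step. This remains possible, since the Il2rb precedent involves a single allele and ours may excise faster or encode a less stable protein.

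Germline knockouts will serve as a reference, without being taken as proof of an intrinsic role. Cytokine stimulation will test remaining signalling. Unchanged counts will be reported as tolerance of the measured reduction.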